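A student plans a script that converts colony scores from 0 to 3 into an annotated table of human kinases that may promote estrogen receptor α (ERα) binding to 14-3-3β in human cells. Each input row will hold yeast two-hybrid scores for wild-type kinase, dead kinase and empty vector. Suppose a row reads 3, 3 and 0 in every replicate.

1. What should the script print?

It should print "Retain; normal activity unnecessary in yeast; undetermined in human cells."

2. Why not delete rows with positive mutant scores?

That would delete PAK5, which supports growth when dead but requires activity to increase ERα phosphorylation and pull-down when overexpressed in HEK293 cells.

3. Which extra columns could resolve the row?

Add mammalian results for active kinase, dead kinase at matching expression, and no added kinase. Record immunoprecipitated ERα's phosphoprotein signal over total protein, plus separate pull-down by recombinant 14-3-3β. When only active kinase raises both, output "activity-dependent candidate."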